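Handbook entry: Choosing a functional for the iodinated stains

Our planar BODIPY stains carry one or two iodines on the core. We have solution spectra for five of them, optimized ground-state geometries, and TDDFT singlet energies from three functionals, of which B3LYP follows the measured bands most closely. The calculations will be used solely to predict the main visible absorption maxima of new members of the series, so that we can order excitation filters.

The usual approach, fitting the bright singlets, fails when core-iodinated dyes go into intersystem crossing simulations. Their strong spin–orbit partners are high iodine lone-pair states, which B3LYP can place over 1 eV too low. Here we need only the visible ππ* band, which those states barely affect, so proceed normally.

1. Keep B3LYP, because it reproduces the property we need.
2. Retain the basis and solvent model, so that errors stay comparable.
3. Correct predictions by the mean energy offset from the measured bands, because related dyes share similar errors.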